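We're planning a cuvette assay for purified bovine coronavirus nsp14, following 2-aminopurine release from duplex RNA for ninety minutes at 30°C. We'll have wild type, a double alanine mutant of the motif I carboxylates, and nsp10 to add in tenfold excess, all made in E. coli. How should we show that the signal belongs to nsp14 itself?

It is tempting to let the mutant carry the whole argument. That makes one sample test two things, however: whether the preparation is clean, and whether the mutation stops catalysis completely. Over a long incubation, a little surviving activity can look just like an impurity.

Should your mutant rise, you might credit a bacterial RNase and distrust good wild-type data. I can't say that it will. Its SARS-CoV-2 counterpart, D90A/E92A, can show slow nsp10-dependent activity with this reporter, but other groups find none by FRET or gel, and the conflict is unresolved. That is reason enough to check yours.

Purify the three proteins separately. Read RNA alone as zero, then nsp10 alone, each nsp14 alone, and each nsp14 with nsp10. Start at 50 nM nuclease and 500 nM partner wherever they appear, and continue long after wild type levels off. Activity created by mixing supports catalysis by nsp14, while similar activity in one ingredient points towards contamination. If the mutant rises only with nsp10, check it on a gel and report the activity under those conditions, noting that wild-type carryover remains possible.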